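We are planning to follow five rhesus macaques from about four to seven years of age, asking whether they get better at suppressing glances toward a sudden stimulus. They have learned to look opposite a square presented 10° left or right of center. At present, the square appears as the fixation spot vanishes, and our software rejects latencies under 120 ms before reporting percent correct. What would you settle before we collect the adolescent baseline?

Change the timing and remove that latency filter first. In macaques, the cue's pull peaks in saccades launched about 100 ms after it appears. Your design rarely elicits these and then discards them. The remaining average blends residual capture, rule lapses and response timing, so an adult that merely waits longer could seem more resistant.

1. After about 1,000 ms of fixation, turn off the spot as the go signal. Permit movement immediately, even before the square appears.
2. Flash the square for 100 ms. Unpredictably interleave 100 ms gaps, occasional 200 ms gaps, zero-gap trials and overlap trials.
3. Compute raw processing time as saccade onset minus cue onset. Adjust the gaps until it spans 0–300 ms, with dense coverage at 70–170 ms. Sample later if accuracy is still climbing.
4. Train to stable performance at both ages to limit practice effects, then collect several thousand trials per animal per age.
5. Score first saccades within 45° of the goal as correct and within 45° of the square as errors. Report other directions separately, because precision also matures.
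6. Pool timing conditions and plot correct / (correct + errors) in sliding 20–40 ms bins for each animal and age. Fit this tachometric curve with the maximum of two sigmoids, one falling from 0.5 and one rising.
7. Take the rising curve's 75% crossing as your primary score. Measure capture as the mean of max(0, 0.5 − accuracy) over a fixed early window. Measure lapses as one minus accuracy on each age's own plateau.
8. Bootstrap trials for confidence intervals, check agreement across animals, and repeat with other angular windows. You may need to resolve shifts of only 10–20 ms.

Evidence across laboratories is mixed, and in non-urgent human tasks reflex-like errors often come at 160–250 ms. Confirm in your pilot that curves begin near chance and show a well-sampled dip.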